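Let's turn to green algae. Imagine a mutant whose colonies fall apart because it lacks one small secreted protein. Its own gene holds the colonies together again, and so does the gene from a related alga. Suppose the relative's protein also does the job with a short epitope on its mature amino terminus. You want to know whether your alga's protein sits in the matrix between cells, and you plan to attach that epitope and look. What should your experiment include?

It should begin by asking whether your new fusion holds colonies together. The relative cannot answer that for you. The same tag, at the same position, can leave one ortholog working and inactivate another. We know this from a pair of small secreted fungal proteins, so in an alga you assume unknown tolerance and leave room for outright failure. Nor can the microscope answer it, because an inactive fusion can travel to the very compartment that the native protein occupies.

First, make tagged and untagged constructs with identical signal peptides and regulatory sequences, and put them into the same mutant strain.

Second, and this is the step to underline, score colony integrity in about three independent tagged lines. Beside them grow the untagged complement, the mutant with empty vector and the wild type. Those show you what your construct can achieve, what failure looks like and what normal looks like.

Third, deal with any failure, because the assay only detects it. Blot the culture medium. If the fusion is much scarcer than untagged protein, attend to expression. If it is plentiful, try another tag, position or ortholog first. One bad tag doesn't condemn the site, since a different tag there can leave some activity. And here you have a ready candidate for a stand-in, the relative's working fusion.

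Fourth, image a functional fusion beside an untagged control, so that you can recognize background.

Finally, separate cells, matrix and medium, and blot for both the fusion and the untagged native protein, with markers for each compartment. An antibody that sees only denatured protein will do. Matching fractions support the compartment, though they don't vouch for any bright dots within it.

So put the colony assay first on your calendar. Image your own fusion if it rescues like the untagged gene, and otherwise take the relative's working fusion through the imaging and fractionation.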